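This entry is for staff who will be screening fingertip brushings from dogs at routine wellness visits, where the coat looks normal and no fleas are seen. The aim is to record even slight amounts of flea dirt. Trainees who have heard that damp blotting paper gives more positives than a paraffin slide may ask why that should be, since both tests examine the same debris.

Relying on slides alone leaves some lightly contaminated dogs unflagged. The procedures differ in liquid, area read and criteria, and the cause is unsettled. Spreading blood may be easier to see, or crusts may add false halos.

1. Reserve half the debris on white blotting paper, marking dirt-like particles and crusts at ×40, so halos can be traced.
2. Add three drops of sterile water and allow ten minutes' drying, to copy the established procedure.
3. Count only reddish halos from marked dirt, because crusts contain blood too.
4. Halving may not beat whole-sample testing, but if the extra halos are dirt, first try both tests on halves, accepting either positive.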